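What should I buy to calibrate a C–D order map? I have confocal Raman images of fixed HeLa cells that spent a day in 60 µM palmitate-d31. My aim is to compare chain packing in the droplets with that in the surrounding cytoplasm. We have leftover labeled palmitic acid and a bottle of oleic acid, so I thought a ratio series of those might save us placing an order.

Place the order, and get DPPC-d62 and unlabeled DOPC. After that much palmitate, droplets can look like almost pure DPPC-d62, with a sharper band at lower wavenumber than fluid lipid. Your two acids will give shapes that change with ratio, which looks reassuring, yet they miss this droplet band. Poor mixing is the probable reason, and staying with liquid, oleic-rich ratios leaves you without an ordered reference.

Dry chloroform mixtures onto calcium fluoride at DOPC/DPPC-d62 ratios of x = 0, 0.5 and so on to 8. Measure roughly ten places on each at room temperature, checking uniformity and agreement with your cells. Baseline-correct and normalize 2000–2300 cm⁻¹, then fit a smooth curve against x at each wavenumber. For each sufficiently bright pixel, find the x that fits best by least squares, allowing nonnegative amounts of reference and measured background plus a linear baseline.

Droplets should land near 0 and cytoplasm usually around 2–4. These values index order and do not give composition. Flag droplets peaking at lower wavenumber than pure DPPC-d62 as off the scale.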